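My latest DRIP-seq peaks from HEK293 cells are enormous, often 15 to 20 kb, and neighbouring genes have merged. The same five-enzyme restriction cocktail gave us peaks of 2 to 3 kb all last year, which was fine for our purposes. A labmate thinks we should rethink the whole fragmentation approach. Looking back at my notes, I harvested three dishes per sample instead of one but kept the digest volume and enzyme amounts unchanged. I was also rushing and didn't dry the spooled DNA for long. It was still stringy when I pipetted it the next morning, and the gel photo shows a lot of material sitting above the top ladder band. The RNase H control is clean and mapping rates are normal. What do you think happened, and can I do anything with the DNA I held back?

This is almost certainly an incomplete digest. You gave the enzymes roughly three times the DNA, it wasn't fully dissolved, and leftover ethanol may have inhibited them further. DRIP recovers the whole fragment around each hybrid, so long fragments give huge, merged peaks. There's no reason to abandon your cocktail.

The DNA you held back should be recoverable if it has been kept cold and RNase-free. Dilute it at least threefold in 10 mM Tris, pH 8, and let it dissolve overnight at 4°C with gentle rotation. Use wide-bore tips and avoid vortexing or high heat. Split it into one-dish equivalents, then digest each overnight at 37°C with your usual volume and enzyme amounts, keeping glycerol below 5%. This works even if it has already been partly digested.

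The solution should lose its stringiness, and the smear on a 0.8% gel should match last year's. If it doesn't, extract with phenol and chloroform, precipitate, air-dry until the ethanol has gone, and digest again. Before making libraries, confirm your usual DRIP-qPCR recovery at two positive loci and a negative, with an RNase H control. If enrichment has faded, start again from one dish per sample.

Keep the existing data only as a rough regional map, since peak-calling settings can't restore the resolution, and don't compare it quantitatively with last year's.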